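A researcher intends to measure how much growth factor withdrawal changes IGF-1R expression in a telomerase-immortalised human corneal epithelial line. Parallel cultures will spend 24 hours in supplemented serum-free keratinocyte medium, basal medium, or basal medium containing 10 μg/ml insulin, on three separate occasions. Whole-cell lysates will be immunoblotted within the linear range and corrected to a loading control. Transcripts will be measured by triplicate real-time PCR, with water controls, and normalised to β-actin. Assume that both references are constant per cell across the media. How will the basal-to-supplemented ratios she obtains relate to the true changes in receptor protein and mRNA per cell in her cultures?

Each measurement divides the IGF-1R signal by a reference from the same sample. Since both references are constant per cell, this cancels differences in cell number, recovery and loading, even if the cells proliferate less in basal medium. The immunoblots are within the linear range, so the corrected band intensity is proportional to receptor per cell.

Water controls would not reveal genomic DNA in the RNA, which could pull the transcript ratio towards one. However, that would require DNA templates to rival the IGF-1R cDNA. Each cell has only a few gene copies, and routine RNA extraction removes most of them, so their contribution should be small for an expressed receptor. With normally efficient amplification, each cycle of β-actin-corrected difference represents about a twofold change.

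Her basal-to-supplemented ratios will therefore match the true per-cell fold changes in IGF-1R protein and mRNA at 24 hours, within the experimental scatter of her three repeats.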